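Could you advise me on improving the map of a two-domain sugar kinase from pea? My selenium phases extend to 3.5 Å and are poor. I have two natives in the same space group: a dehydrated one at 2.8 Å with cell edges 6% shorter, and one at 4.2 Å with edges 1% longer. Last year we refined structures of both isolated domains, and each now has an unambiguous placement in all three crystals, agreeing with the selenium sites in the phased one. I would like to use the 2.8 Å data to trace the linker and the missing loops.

Go ahead with the 2.8 Å data. A strongly contracted crystal is a poor first partner when all you have is a crude envelope and one operator, because any movement between domains makes the averaged densities disagree. You would then need a closer cell to improve the map first. However, you have already placed both domains in every crystal, so you have reliable masks and operators for each, and any hinge motion is accounted for.

1. Make a mask from each domain, allowing room for its missing loops and removing overlaps.

2. Superimpose the placed copies to obtain a separate operator for each domain between crystals.

3. Run multi-domain cross-crystal averaging in DMMULTI, refine the operators, and extend the phases gradually to 2.8 Å. The large cell difference now supplies useful independent information. You can include the 4.2 Å set as well.

4. Check the correlation for each domain. Keep the linker out of the averaging masks, since it may differ between crystals, but do not flatten it as solvent.

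5. Build into the dehydrated crystal's map, and check with omit maps and Rfree.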